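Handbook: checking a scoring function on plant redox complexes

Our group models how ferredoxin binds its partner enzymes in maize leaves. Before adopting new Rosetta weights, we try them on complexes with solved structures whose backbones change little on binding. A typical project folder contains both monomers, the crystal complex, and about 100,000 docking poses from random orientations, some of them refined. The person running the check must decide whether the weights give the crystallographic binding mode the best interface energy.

Generate competitors by replica exchange before accepting any weights. Refinement captures poses only within about 3–4 Å interface RMSD of a funnel, so random starts can miss deeper false basins while the native gets a guaranteed visit. Polishing top clusters or comparing halves of the run cannot exclude unvisited basins.

1. Set up low-resolution, rigid-body replica-exchange Monte Carlo in RosettaScripts with unbiased moves, so partners can separate and rebind elsewhere.
2. Choose three temperatures in a pilot, from mostly bound to mostly unbound. Seek overlapping energy distributions and about 25% swap acceptance, so poses travel between levels.
3. Prevent drifting by harmonically penalising centre separation beyond R1 + R2 + 8 Å. Each R is that partner's largest centre-to-surface distance.
4. Launch four independent, randomly started simulations of five million steps, attempting swaps and saving every 1,000. Cap the contact reward at −10 Rosetta units in two, since uncapped scoring overfavours large interfaces but capping erases local differences.
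5. Drop the hottest level and poses with low-resolution interchain scores above +10. Refine everything else, roughly 36,000 poses, because coarse rankings are unreliable.
6. Superimpose the same monomers on the crystal complex and refine identically 1,000 times for a fair reference.
7. Plot interface energy (complex minus separated partners) against interface RMSD for both sets. Count decoys below both the reference's median energy and its 75th-percentile RMSD to measure native recovery.
8. Confirm repeated binding and unbinding, agreement between simulations, and dense funnels. Isolated low points suggest undersampling.
9. Pass only a converged search with the native clearly lowest. Fail if any search finds a clearly deeper non-native basin. Otherwise, record "inconclusive".

Passes are provisional, because coarse scoring can bypass all-atom minima and the false-pass rate is unknown. Support comes from older, fixed-backbone energies. ZDOCK with identical refinement offers a cheap but gentler cross-check. If binding moves the backbone, inspect clashes before blaming the weights.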